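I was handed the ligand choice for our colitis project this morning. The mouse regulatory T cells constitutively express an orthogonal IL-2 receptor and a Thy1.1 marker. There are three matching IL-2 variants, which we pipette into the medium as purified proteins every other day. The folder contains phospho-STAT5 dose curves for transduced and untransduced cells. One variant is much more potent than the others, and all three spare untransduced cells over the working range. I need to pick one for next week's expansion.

These curves arise when free cytokine reaches receptors that the cell has already made and delivered to its surface. Does our expansion work the same way?

I would distrust the ranking if each cell continuously made the ligand as part of its own receptor. In that arrangement, a potent variant can sit near the starved baseline while a weak one supports growth, possibly because early engagement gets the receptor degraded. That would call for screening attenuated ligands against several linkers.

But our cells make only the receptor. The ligand comes from a tube, just as it did in the titration, and I control its dose and timing. The curves therefore describe the format we will use, and I have no linker to optimize or reason to favor a weak binder.

I will take the most potent variant and use a concentration near the top of its curve that leaves untransduced cells quiet. I will keep our feeding schedule and follow viable counts, Thy1.1 frequency and Foxp3 as usual.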